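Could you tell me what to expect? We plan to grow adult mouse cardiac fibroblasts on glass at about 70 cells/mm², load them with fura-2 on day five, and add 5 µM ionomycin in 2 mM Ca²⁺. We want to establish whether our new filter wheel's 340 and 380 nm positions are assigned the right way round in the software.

Your cells will have spent days far apart, and growth conditions can leave a mark that persists through a recording. In these fibroblasts, sparse culture brings a myofibroblast-like state, with reduced angiotensin II-evoked Ca²⁺ release and little or no entry. Yours may well change in that way.

To mislead you, though, the change would have to affect something your conclusion rests on. Ionomycin carries Ca²⁺ across membranes itself, needing no receptor or channel, and you are asking only which way each signal moves.

Plate as planned, record a baseline, and add the ionophore. With correct assignments, fluorescence excited at 340 nm will rise and that at 380 nm will fall. If you see the reverse, swap the assignments.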